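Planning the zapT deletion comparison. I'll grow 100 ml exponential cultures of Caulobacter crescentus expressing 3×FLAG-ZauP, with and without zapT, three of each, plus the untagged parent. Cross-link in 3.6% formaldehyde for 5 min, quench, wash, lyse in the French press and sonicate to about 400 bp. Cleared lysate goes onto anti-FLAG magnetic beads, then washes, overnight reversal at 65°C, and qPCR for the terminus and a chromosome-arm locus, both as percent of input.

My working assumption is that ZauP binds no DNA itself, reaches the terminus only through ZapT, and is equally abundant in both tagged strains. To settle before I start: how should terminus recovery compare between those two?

I start from what formaldehyde ChIP was developed on: proteins such as histones and transcription factors that touch DNA. It relies on contacts close enough to cross-link, a complex that stays soluble, and an accessible epitope. On my assumption, ZauP lacks direct DNA contact, so I need to preserve a chain from ZauP through ZapT to DNA, perhaps including ZapA. Each extra link costs yield. However, formaldehyde also joins proteins, and 3.6% is roughly 1.2 M, a generous dose for capturing such a bridge in five minutes. I would expect modest recovery, but see no reason for it to vanish.

I also wonder whether a division-site protein would pellet with the envelope during clearing. Nearly all the DNA-linked ZauP would have to be lost to erase the comparison. ZauP is a cytoplasmic Z-ring partner, and French pressing followed by sonication should release much of it in small complexes. The tag, being a flexible triple epitope, should remain capturable too.

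Could that much formaldehyde attach DNA indiscriminately to ZauP or the beads? Some background is likely, but it would have to rival the specific signal to hide the difference, or favour the terminus to imitate it. The untagged parent measures bead background, and the arm locus measures general DNA capture by tagged ZauP. Chance contacts with a terminus lying near midcell could leave a small residue, but should be far less efficient than a stable tether. Percent of input corrects for locus copy number.

I therefore expect clearly higher terminus recovery with zapT present. In the deletion, it should fall to about the arm-locus level, approaching the untagged background, while arm recovery stays low in both strains. With equal ZauP abundance, that would support ZapT-dependent association of ZauP with the terminus.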